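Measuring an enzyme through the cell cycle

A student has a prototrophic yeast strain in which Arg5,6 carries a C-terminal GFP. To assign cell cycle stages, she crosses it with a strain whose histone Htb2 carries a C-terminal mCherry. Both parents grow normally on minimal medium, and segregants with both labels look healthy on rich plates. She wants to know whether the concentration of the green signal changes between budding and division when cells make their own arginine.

Two individually harmless tags deserve special attention when they sit in the same complex or enzyme assembly. C-terminal tags on Arg2 and Arg5,6, for example, can together make yeast require arginine, even though cleavage of Arg5,6 should leave the kinase that binds Arg2 untagged. Such pairs need their own growth tests in each genotype.

The second label here is on a histone. Htb2 belongs to nuclear chromatin, whereas the Arg5,6 products work in the mitochondrial matrix. They share no assembly, so the student can reasonably rely on the parents' growth and proceed.

Grow the labelled strain to early exponential phase in minimal medium without arginine, since arginine represses the pathway. Collect bright-field images and stacks in both fluorescence channels at fixed settings, including untagged cells to measure autofluorescence. Assign each cell a stage from its bud size and the position and number of its nuclei. Sum the green signal, subtract background and autofluorescence, and divide by cell volume. Compare stages within each culture, using independent cultures as the replicates.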